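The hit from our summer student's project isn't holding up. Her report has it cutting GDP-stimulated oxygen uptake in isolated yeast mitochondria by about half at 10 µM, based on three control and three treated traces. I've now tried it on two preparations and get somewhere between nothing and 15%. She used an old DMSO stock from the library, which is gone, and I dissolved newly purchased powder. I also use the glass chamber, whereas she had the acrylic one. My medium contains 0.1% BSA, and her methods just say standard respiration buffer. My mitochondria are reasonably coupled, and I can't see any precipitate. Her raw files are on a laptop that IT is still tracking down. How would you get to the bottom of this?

My first bet is the BSA. At 0.1% it is about 15 µM, enough to bind much of a hydrophobic compound added at 10 µM, and her buffer may have had none. Ask her, or check her notebook. Meanwhile, use one preparation to compare matched DMSO controls with 3, 10 and 30 µM compound, with and without BSA. Start with 10 µM in triplicate, in mixed order, keeping protein and preincubation time constant. Each medium needs its own controls because omitting BSA can weaken coupling. If inhibition returns without BSA, binding explains the discrepancy.

Also ask which trace she ran first. Fresh yeast mitochondria can give one large GDP response before settling to a much smaller one, and averaging that into three controls could make an inert compound appear to halve the response. This may not hold for every strain or GDP dose, so see whether her effect survives without that trace. Mixed order can't cancel it, so record your own first GDP trace separately, untreated, and start comparisons once two consecutive vehicle responses agree.

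Next I'd suspect the library stock, which could have had the wrong concentration or identity, or contained an active breakdown product or metal contaminant. Ask the library for its quality records and any daughter plate or original powder. Check your own material by LC-MS, and confirm the salt form and molecular weight you used. If only the old material works, the activity probably belongs to something else in it.

Her six traces could also contain other artefacts. Acrylic retains inhibitors such as antimycin and oligomycin and releases them into later runs, and running all the controls first on an ageing preparation can also mimic inhibition. If removing BSA changes nothing, alternate vehicle and compound in her chamber and yours. Low vehicle rates only in acrylic would point to carryover. When the laptop appears, check the run order, slope windows, protein normalisation and whether her controls received DMSO. Also check now whether her report means the total rate or the increase after GDP, since halving the increase can be a modest change in the total.

If activity returns, test it against ADP and FCCP too, to distinguish a GDP-specific effect from general inhibition of phosphorylation or respiration. If verified compound does little at 30 µM without BSA on three preparations, I'd record the hit as not reproduced and move on without waiting for IT.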